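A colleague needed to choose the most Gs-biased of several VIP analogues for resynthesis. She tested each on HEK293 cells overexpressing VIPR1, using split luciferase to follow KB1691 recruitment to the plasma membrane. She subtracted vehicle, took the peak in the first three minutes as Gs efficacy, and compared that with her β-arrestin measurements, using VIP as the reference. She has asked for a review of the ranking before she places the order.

Hold the order. KB1691 also reports Gq/11 activity, which VIPR1 triggers in a brief early burst, so an analogue that favors Gq/11 could look Gs-biased. Subtracting vehicle leaves that burst intact.

Retest every peptide, including VIP, after 30 minutes in 1 µM YM-254890, keeping this Gq/11 inhibitor present during the read. Run matched 0.1% DMSO alongside to see how much each peptide is affected. Divide each well by its baseline and subtract the corresponding normalized vehicle trace. Inspect the complete curves, then recalculate bias from the responses that survive inhibition.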